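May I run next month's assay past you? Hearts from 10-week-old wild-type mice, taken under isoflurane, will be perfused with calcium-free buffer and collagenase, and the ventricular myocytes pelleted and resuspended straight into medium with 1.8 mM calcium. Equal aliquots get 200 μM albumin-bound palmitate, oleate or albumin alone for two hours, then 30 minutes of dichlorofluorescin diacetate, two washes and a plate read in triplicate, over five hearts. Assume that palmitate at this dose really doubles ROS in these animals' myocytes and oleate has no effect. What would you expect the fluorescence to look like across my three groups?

I'd expect weak, erratic fluorescence in all three groups, with the palmitate doubling shrunken or lost. My first thought is that isolation stress is shared by every aliquot, so it shouldn't create a palmitate effect, and ordinarily I'd leave it there. But you're moving the cells straight from calcium-free buffer into 1.8 mM calcium. They gain sodium during calcium-free perfusion, so sudden calcium restoration drives it in through sodium-calcium exchange. A large share, probably most, will hypercontract and die before treatment gets going.

Could the survivors carry the result? Perhaps partly, but leaky cells neither de-esterify nor retain the dye well, and calcium-overloaded ones make ROS whatever fatty acid they receive. The plate reader pools all of that, and survival will vary between hearts.

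I'd bring calcium back in four or five steps over roughly 20 to 30 minutes, let the rods settle by gravity, and use preparations with around 70% or more quiescent rods. Then palmitate should approach twice the albumin signal after background subtraction, with oleate matching albumin.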